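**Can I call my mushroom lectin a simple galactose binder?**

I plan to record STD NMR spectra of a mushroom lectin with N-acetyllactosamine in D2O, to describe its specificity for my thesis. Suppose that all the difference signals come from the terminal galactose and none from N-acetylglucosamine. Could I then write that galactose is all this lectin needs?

**Best answer**

No, because a residue can be silent and still be needed. New Jersey polyomavirus VP1 gives STD signals only from the sialic acid of 3′-sialyllactose, yet doesn't detectably bind that sugar's methyl glycoside at 2 mM. The silent neighbour makes up nearly a third of the buried interface. Whether your lectin behaves similarly is an open question, so offer it the terminal sugar alone.

Start with 27 µM protein and 2 s saturation. Put 2 mM methyl β-galactoside in one tube. In another, mix N-acetyllactosamine and its β1,3 isomer, lacto-N-biose, at 1 mM each, having first found resolved peaks that tell them apart. If the galactoside gives nothing, add N-acetyllactosamine to that tube to confirm that the lectin works. If an isomer gives nothing, rerun it alone to exclude competition. Describe any negative as no detectable binding at the concentration used.

Write that galactose suffices if the galactoside binds, or if both isomers bind and a structure shows only galactose contacts. Otherwise, keep N-acetylglucosamine and its linkage in your description.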